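A worm geneticist would naturally assume that a promoter published as specific to the excretory cell acts only there. Yet pgp-12 also drives expression in other embryonic tissues, so rescue of a hatchling's defect might originate elsewhere. Independent lines don't help, since all share the promoter. "Specific" extends only as far as someone has looked.

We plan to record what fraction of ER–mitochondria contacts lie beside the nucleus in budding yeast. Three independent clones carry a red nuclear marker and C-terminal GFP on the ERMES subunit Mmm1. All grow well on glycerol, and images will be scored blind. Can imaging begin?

Location is again being inferred from one supposedly exclusive marker, so its appearances elsewhere will be credited to the target.

| Role | Worm | Yeast |
|---|---|---|
| Marker | pgp-12 promoter | Mmm1-GFP |
| Target | Excretory cell | Contact |
| Also marked | Other embryonic tissues | Foci off mitochondria |
| False comfort | Independent lines | Independent clones |

Contacts would be overcounted wherever the extra foci happen to lie, distorting the fraction.

Expect about a quarter of cells to contain Mmm1 foci with neither a mitochondrion nor partner subunits, despite good growth. Their cause is unknown. Before imaging, switch to endogenously tagged Mdm12 or Mdm34 and add a matrix marker in a third colour. If Mmm1 must stay, verify each focus against mitochondria in single slices, ideally with a second subunit, and report the proportion rejected.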